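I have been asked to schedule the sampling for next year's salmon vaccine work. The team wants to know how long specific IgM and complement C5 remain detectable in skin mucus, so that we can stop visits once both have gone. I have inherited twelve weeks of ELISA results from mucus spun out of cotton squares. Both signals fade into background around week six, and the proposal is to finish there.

Before I cut any visits, I need to know whether week six reflects the fish or the cotton. Cotton can hold back both proteins, and even a constant fractional loss makes a declining signal cross the detection limit early. Uniform collection doesn't protect that date.

Switching everything to wipes would probably help IgM but still cost me C5, while gauze should favour C5 at IgM's expense. That guidance is thinly supported, so I will test our stock.

I'll scrape around twenty spare salmon, including weak responders, and dispense 300 µL portions into 0.45 µm centrifugal filters holding similar amounts of cotton, wipe, gauze or nothing. They get ten minutes at 13,000 × g and 4°C, followed by both ELISAs, with matched portions plated together. From the dilution curves I'll express each concentration as a percentage of its no-absorbent partner. Each protein gets the material that recovers it well even at low levels.

No multiplier can rescue the old nondetects. I'll keep the late visits until properly collected samples show when each signal ends.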